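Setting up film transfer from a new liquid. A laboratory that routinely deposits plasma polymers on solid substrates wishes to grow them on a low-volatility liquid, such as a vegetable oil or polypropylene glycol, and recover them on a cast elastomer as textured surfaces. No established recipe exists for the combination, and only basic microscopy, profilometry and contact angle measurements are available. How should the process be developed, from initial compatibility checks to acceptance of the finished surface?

Start with the laboratory's most reliable, well-crosslinked plasma polymer, polypropylene glycol of about 2,000 to 4,000 g/mol, and a platinum-cured silicone. The glycol is more consistent than vegetable oil, which oxidises and can itself crosslink in the plasma.

Check compatibility first. Degas the liquid under vacuum at about 50 °C, then weigh it before and after a dummy pump-down, looking for negligible loss and a normal base pressure. Confirm that a thin layer stays spread in a plasma-activated dish. Cure silicone against the untreated liquid and against plasma polymer on a solid, since tackiness will identify any cure inhibition.

Then set the liquid depth. On polyethylene glycol, a thin skin needs a layer only about 20 to 30 μm deep to close and survive casting, probably because its wrinkles rest on the dish floor. Your liquid may differ, so try about 10, 25, 50 and 150 μm. Flood a weighed dish, drain it inverted at a tilt under vacuum, starting with an hour, and reweigh. Depth is the remaining mass divided by density and floor area.

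Next, hold pressure and flow at their usual values and try half, one, two and four times the normal deposition time, followed by a lower and a higher power. Include a partly masked silicon witness for nominal thickness, remembering that growth on liquid can differ. Look for a continuous skin that survives venting. Thicker skins generally give coarser wrinkles. Patchy films call for longer draining or longer deposition, while cracking suggests reducing power or thickness. If no skin forms even on a shallow layer, try a more viscous liquid or faster deposition.

Vent slowly and photograph the skin, then pour degassed silicone gently from one edge. Cure for about 48 hours at room temperature, since heat can alter the texture. Silicone is slightly denser than these liquids, so use a shallower liquid layer if the skin sinks or tears. Peel, rinse briefly with isopropanol and then water, and dry. If the film fails to adhere, try a brief oxygen plasma before casting. If only the texture matters, replicating one good piece through an epoxy mould avoids repeated transfers.

Set acceptance limits beforehand, measuring five positions on samples from three independent runs. Reasonable starting targets are 90% intact area, wavelength and height within 20%, and contact angles within 5° between runs. Compare with flat silicone, both bare and coated, and repeat after washing, flexing and a week's storage. Angles that shift with every wash suggest residual liquid or film loss, although stable angles cannot prove chemical cleanliness.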